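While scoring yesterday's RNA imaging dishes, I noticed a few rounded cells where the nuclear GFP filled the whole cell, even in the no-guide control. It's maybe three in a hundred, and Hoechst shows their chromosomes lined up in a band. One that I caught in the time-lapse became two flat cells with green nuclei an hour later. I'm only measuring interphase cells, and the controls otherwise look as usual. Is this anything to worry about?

No, those are normal mitotic cells. The band of chromosomes is the metaphase plate, and because the nuclear envelope breaks down in mitosis, the GFP spreads through the cell whether or not a guide is present. It is imported again once the daughter nuclei form, just as your time-lapse showed. Three in a hundred is an ordinary fraction for a growing culture.

Carry on scoring interphase cells, using Hoechst and cell shape to exclude mitotic ones in every condition. Leave out newly divided pairs too until they have flattened, since incomplete reimport can briefly inflate their cytoplasmic signal.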